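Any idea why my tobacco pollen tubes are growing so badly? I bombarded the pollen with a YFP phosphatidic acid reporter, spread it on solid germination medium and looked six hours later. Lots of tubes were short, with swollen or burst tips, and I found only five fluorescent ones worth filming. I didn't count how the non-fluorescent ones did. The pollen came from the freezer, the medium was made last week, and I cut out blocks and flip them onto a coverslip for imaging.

My best bet is the medium or the frozen pollen, since widespread bursting probably includes untransformed tubes. Flipping can also damage tips, and excess reporter can distort growth by sequestering phosphatidic acid.

Germinate unbombarded frozen and fresh pollen on old and fresh medium, and inspect at three hours, before and after flipping. If the medium matters, make it on the day, checking sucrose, boric acid, calcium and pH. If the pollen matters, use fresh flowers. If flipping does the damage, grow tubes on a thin layer in a humid glass-bottomed dish.

If everything grows well, bombard with YFP alone alongside, scoring non-fluorescent tubes too. For reporter-specific damage, try 0.5 to 1 µg DNA and film dim tubes at four hours. Two or three shots should give you more candidates.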